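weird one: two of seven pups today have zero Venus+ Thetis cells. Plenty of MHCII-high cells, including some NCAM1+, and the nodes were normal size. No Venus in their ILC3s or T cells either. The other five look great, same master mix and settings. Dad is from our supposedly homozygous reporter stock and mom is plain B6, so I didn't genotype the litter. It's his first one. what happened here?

Dad is almost certainly heterozygous, and those two pups inherited his wild-type allele. Venus is missing from their ILC3s and T cells too, while the five good littermates clear your staining and settings. Normal nodes argue against loss of RORγt itself, and the NCAM1+ MHCII-high cells probably include unlabeled TC I. Five carriers out of seven is quite ordinary for a heterozygote crossed to B6.

1. Genotype Dad for both the reporter and wild-type alleles, with known controls. A Venus-only PCR won't establish zygosity.
2. Run leftover tissue or cells from both negative pups and one positive sibling alongside. I'd expect both alleles in Dad and only wild type in the two negatives.
3. If Dad is homozygous and the pups lack the reporter, check cage records for mixed litters or another sire. Only if they carry it would I investigate reporter expression, starting with intracellular RORγt staining.

The five positive pups are the heterozygotes you intended, so keep their data. Exclude the other two as presumed noncarriers rather than recording zero Thetis cells. Check the other stock breeders too, then either swap in a confirmed homozygous male or keep Dad and genotype before pooling. His negative pups make ideal controls for setting the Venus gate.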